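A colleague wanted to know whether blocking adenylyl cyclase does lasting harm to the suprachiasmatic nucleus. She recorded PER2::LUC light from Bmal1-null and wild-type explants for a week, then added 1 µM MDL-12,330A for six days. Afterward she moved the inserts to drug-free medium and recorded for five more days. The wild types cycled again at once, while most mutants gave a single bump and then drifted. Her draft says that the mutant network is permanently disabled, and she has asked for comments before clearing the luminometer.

After days in MDL-12,330A or H-89, Bmal1-null explants usually stay arrhythmic through one medium change and restart only after a second. Wild-type explants recover immediately, so their behavior cannot show that the mutants have had a fair chance. Her traces look just as recoverable mutants would at this stage, and she should keep the dishes and finish the experiment.

1. Lift each insert into a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal it and record at 36 °C. This second washout is the step that matters most. Her five-day wait fits the suggested three to seven days, provided it covered several of each slice's longest baseline cycles.
2. Give wild-type and vehicle-treated slices the same change. In the next run, also move a mutant group into fresh drug at each transfer, to test whether handling alone restarts rhythms.
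3. Record for at least another week.
4. Subtract baseline drift and look for repeated peaks. A lone bump after a transfer does not count, and neither does a brighter signal.
5. Compare peak-to-peak intervals with each slice's own pretreatment week. Mutant intervals average roughly 18 hours and vary by five or six hours, so demanding a steady 24-hour period would reject real recovery.
6. Report the fraction of slices recovering after each washout. Only then should she run viability challenges or describe the suppression as persistent.

The reason for the delay is unknown. Leftover drug may suppress a network that has no cellular clocks, or that network may need another stimulus from fresh medium. The evidence is qualitative and limited to one dose of each inhibitor, and the best spacing is unsettled, so her own counts after each change are the check. For now, the draft can say only that most mutants had not resumed cycling after one change.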